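In resin sections of autopsy brain, a standard antibody against the synaptic protein PSD-95 leaves the field almost blank. The synapses seem to have vanished, yet related antibodies still find the protein. Possibly one recognition site is altered or covered after death. A probe's failure at one site need not mean that its target is gone.

Exercise.

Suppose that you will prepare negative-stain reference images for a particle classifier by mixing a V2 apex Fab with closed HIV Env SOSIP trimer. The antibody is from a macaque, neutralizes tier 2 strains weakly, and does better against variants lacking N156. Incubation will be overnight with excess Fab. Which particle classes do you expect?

Solution. Labeling again rests on one site, and a target goes unmarked wherever that site is unavailable. The Fab stands in for the standard antibody, and closed Env for the autopsy tissue, although the probable obstacle here is neighboring protomers. Expect mostly bare trimers, perhaps with small Fab-protomer classes that you might mislabel "destroyed by Fab".

A histologist can switch antibodies, but you must change the antigen. Gaining potency without N156 suggests a need for occluded-open Env, whose protomers rotate apart while remaining attached. Removing that glycan can make bound trimers readily visible. Make N156Q, preserving N160 and the stabilizing mutations. Because some N156 mutants lose PGT145 binding and form more non-native particles, test binding before choosing that purification column, and confirm intact trimers by EM. Then add Fab and compare with the parent before labeling any class.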